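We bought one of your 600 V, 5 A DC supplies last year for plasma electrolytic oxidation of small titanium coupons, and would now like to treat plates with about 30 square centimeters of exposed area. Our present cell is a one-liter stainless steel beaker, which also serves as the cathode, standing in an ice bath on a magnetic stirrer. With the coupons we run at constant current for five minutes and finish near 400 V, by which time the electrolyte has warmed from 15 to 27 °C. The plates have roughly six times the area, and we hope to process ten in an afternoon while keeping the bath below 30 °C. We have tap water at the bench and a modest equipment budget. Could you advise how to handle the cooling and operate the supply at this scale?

I'd move to a 10 to 15 liter stainless pot as the cathode, with vigorous stirring and a stainless coil carrying tap water at about 4 L/min. Your figures imply at least 1 kW per plate, which would bring one liter near boiling but warm ten by roughly 7 to 12 °C.

Start near 15 °C and allow about 15 minutes' cooling between plates. If your tap water is too warm, recirculate ice water with an aquarium pump.

Use six times the coupon current for five minutes, with a limit around 450 V. If that exceeds 5 A, run longer at 5 A to reach 400 V, and compare the first coating with a coupon.

These voltages are lethal, so use a ventilated, interlocked enclosure, ground the pot and coil, and confirm zero voltage before handling.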